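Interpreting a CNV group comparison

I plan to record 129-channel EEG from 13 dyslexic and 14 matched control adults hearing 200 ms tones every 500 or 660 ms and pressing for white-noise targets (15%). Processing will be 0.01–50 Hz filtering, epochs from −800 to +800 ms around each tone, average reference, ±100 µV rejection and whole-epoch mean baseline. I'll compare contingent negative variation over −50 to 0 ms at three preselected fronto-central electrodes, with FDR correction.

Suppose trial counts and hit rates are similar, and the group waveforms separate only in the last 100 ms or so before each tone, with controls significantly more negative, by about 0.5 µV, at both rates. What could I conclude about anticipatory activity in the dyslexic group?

The voltage just before a tone contains both preparation for that tone and whatever remains of the response to the previous one, so a difference in late auditory activity could pass for anticipation. Your two rates test this. The separation begins about 400 ms after the previous tone at the fast rate and 560 ms after it at the slow rate. A response tied to the previous tone would keep its latency, whereas yours moves by 160 ms to stay with the upcoming one. Leftover target and button-press activity fails as an explanation for the same reason.

The signal then passes through filtering, rejection and referencing. A 0.01 Hz high-pass leaves a ramp this brief essentially intact, and similar trial counts give little reason to suspect selective loss. The average reference removes whatever is common to all electrodes, which affects amplitude and scalp distribution but cannot create that timing.

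Finally, the whole-epoch baseline includes responses to about three tones, so a group difference in those responses could leak into your window. However, subtracting a mean shifts the entire waveform by a constant. A 0.5 µV artefact would separate the groups across much of the epoch, and yours coincide elsewhere. The baseline will instead absorb a little of a real effect: three 100 ms stretches in 1,600 ms remove roughly a fifth at most.

You could reasonably conclude that the dyslexic group shows reduced fronto-central anticipatory negativity just before predictable tones, by about 0.5 µV at both rates, despite similar target detection. That is consistent with weaker or less precisely timed preparation. The averages alone would not distinguish those two possibilities, or show that anticipation is absent or that the difference causes the reading difficulty.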